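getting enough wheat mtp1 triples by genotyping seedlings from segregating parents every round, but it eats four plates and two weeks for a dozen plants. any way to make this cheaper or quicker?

Bulk seed from the triples themselves, so you only need to spot-check progeny. In ordinary compost, expect them to be male and female sterile because zinc builds up in the flowers. Wash all compost from seedling roots, transplant into equal volumes of sand and perlite, and feed three times weekly until maturity with complete nutrients containing only 0.005 µM zinc sulphate, about a hundredth of normal. This may not hold in every background, so try a few beside wild-type sisters, bag the ears, and check that pollen stains black with iodine. The grain will be low in zinc, so raise control seed the same way.

As backup, or for mutants and controls from the same mother, keep parents that are homozygous mutant at two homoeologues and heterozygous at the third. They are fertile in compost and need only one marker. Your existing records may already show suitable parents, and each round supplies more. Triples can be just 3 to 4% of their progeny instead of a quarter, so allow at least 30 seeds per triple. Try all three parent combinations and keep the most productive.

To save time, sample the first leaf at five to seven days and use a crude extract. Heat a 2 to 3 mm piece in 50 µL of 100 mM sodium hydroxide at 95 °C for ten minutes, neutralise with Tris-HCl, and dilute about tenfold. Run a homoeologue-specific KASP or PACE assay in 5 µL reactions, which gives calls the same day. Test it first on known genotypes, including a heterozygote, because crude DNA can blur the clusters. Without a fluorescence reader, use a CAPS marker, or a plain gel for larger deletions.

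You can also take genotyping off the critical path by chipping dry grain. Cut a piece from the brush end, extract it with SDS or CTAB, and store the embryo halves cool and dry in a matching plate. One batch then supplies known triples for several experiments. Chip the controls too, since you are removing some seed reserves, and check heterozygote calls carefully because endosperm is triploid. Confirm all three loci in any plant you keep as a parent.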